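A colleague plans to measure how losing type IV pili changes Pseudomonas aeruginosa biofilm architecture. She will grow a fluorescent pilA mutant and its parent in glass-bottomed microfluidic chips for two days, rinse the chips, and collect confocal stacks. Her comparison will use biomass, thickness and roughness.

The rinse needs checking. In three-day plastic flow cells, mutants lacking (p)ppGpp leave residual aggregates of uncertain attachment. Her mutant may differ, but rinsing could remove fragile structures, while skipping it could count loose cells. She should film marked fields of both strains for drift and take stacks at the growth flow. She should then rinse identically, much faster but sparing parent structures, and reimage. If the mutant-to-parent biomass ratio holds, she can drop the rinse. If it falls, she should report biomass and architecture from both stages.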